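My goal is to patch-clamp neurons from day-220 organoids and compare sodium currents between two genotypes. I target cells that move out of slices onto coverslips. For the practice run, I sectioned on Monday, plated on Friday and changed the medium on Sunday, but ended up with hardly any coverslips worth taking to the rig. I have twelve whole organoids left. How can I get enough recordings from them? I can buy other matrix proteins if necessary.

Close the gap between Monday and Friday before buying anything. Four days of floating can be enough to stop slices adhering, and without adhesion no cells move onto the glass. Age alone should not rule out your tissue.

Start with one organoid per genotype, about five days before recording. Have coverslips ready that were treated overnight with 0.1 mg/mL poly-D-lysine, rinsed, dried, coated with Matrigel for an hour at 37°C and washed with saline. Mount the organoids in 3% low-melt agarose and take 200–250 µm slices in ice-cold buffered saline. Incubate them for 1–3 hours, then plate straight away.

Expect holes where necrotic tissue drops out. The surrounding rim supplies your cells, so use those slices too. Leave the other ten organoids uncut until their own plating days, even if their centres darken.

Look for firm attachment at the two-day medium change and emerging cells around day four. Some will be astrocytes, so verify identity by staining. The delay is a likely cause, though the evidence is limited, and this small run will check the fix before you commit the rest.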